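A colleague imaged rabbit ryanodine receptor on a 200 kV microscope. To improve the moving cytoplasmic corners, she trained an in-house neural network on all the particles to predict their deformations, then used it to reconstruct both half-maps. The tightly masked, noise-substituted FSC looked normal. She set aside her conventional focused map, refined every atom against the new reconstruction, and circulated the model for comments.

The model needs another check before approval. As in 3D Flex, one deformation model served both halves here, so they may contain shared noise regardless of the microscope or software. Tight masking can conceal that noise in the solvent, and noise substitution corrects only for the mask's own contribution.

She should retrieve the conventional refinement and overlay unmasked FSC curves from both pairs of unfiltered half-maps, out to Nyquist. High-frequency correlation that persists or rebounds only in the network's reconstruction would suggest overfitting. If it appears in both, she should look for duplicated particles or another common cause.

Should the network alone show it, the refinement needs redoing. The new map should guide only the corners, provided they are resolved well short of the affected frequencies. She should low-pass filter it to their local resolution, fit restrained domains without reading side chains, and refine the full channel against the conventional map with reference restraints.

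A tail near zero together with better density would support her present choice, within local resolution, without proving the map unbiased.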